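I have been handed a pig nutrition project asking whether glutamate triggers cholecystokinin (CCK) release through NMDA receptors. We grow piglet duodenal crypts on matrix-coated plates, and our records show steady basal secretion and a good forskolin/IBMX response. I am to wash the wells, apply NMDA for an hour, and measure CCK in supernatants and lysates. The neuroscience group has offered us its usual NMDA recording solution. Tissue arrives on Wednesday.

A hurried run could report lost cells as CCK release. NMDA recording solutions usually omit Mg²⁺ to unblock the channel, and established crypts can detach quickly without it. Probably their integrins need it, and calcium substitutes poorly. I calculate secretion from hormone amounts as 100 × supernatant / (supernatant + lysate), so losing half the lysate would nearly double a small percentage. The warning rests on thin evidence, with no known safe concentration, so I need to check our pig cultures myself.

First, I will keep Mg²⁺ in every wash and, by default, during stimulation. My saline will contain, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4, plus 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

Next, I will take spare wells through the full hour and all handling at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. I will count attached crypts in the same fields before and afterwards, and measure LDH leakage, basal release and the forskolin/IBMX response. I can use the lowest concentration that behaves like 1.2 mM.

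Some block will remain. The neuronal estimate of the unblocked fraction is 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. That is only about 7% at 1.2 mM and −60 mV, so a flat response will not exclude receptors.

If no reduction is tolerated, I can try modest KCl depolarization with matched KCl controls. A tolerant cell line would also do, provided it expresses CCK and the receptor subunits, although its tolerance would say nothing about my crypts.

I will test antagonists alone and with NMDA plus glycine, piloting 10 and 300 µM glycine and allowing for release to rise or fall. On every run, I will recheck attachment, spin the supernatants, and distrust increases that come with missing crypts or less total CCK.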